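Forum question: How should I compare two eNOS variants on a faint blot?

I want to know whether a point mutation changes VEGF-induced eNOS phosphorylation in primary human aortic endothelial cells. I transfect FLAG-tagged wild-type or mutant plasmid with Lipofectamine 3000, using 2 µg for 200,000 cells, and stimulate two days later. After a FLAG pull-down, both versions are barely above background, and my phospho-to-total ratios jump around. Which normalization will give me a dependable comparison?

Best answer: Raise expression first, because no normalization rescues a denominator near background. Cytosolic plasmid probably activates cGAS–STING and the kinases TBK1 and IKKε, whose interferon response suppresses your construct. Extra DNA is therefore an unreliable fix. Blocking those kinases with MRT67307 should give roughly four to five times more protein, even in complete medium.

1. Cut the DNA to 500 ng per well, which is 2.5 µg per million cells.
2. Add MRT67307 to 5 µM immediately before the complexes.
3. Rinse after 4 hours and add fresh medium **again containing 5 µM MRT67307**. The first dose alone is ineffective.
4. Wash into drug-free medium at about 24 hours, and stimulate at about 48 hours.

Give both variants and the empty vector identical DNA and drug exposure, and confirm the gain against an inhibitor-free transfection. Signaling recovery after washout is assumed from expression, so check that wild-type eNOS localizes and responds to VEGF normally. Once the bands are in the linear range, divide phospho-eNOS by FLAG and compare each variant's response over its unstimulated baseline.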